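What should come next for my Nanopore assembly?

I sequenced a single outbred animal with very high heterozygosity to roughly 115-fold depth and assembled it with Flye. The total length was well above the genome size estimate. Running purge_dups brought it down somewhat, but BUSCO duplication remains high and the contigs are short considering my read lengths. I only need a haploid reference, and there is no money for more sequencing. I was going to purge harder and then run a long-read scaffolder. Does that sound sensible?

Before joining anything, try rebuilding from a filtered read set. Your extra length and short contigs probably share a cause. Divergent alleles form alternative paths in the assembly graph, and contigs end where those paths branch. Purging acts after that damage is done. If you withhold the reads behind the redundant allelic contigs (haplotigs), the assembler meets fewer branches in the first place.

Start a table of assembly length, contig N50, BUSCO completeness and BUSCO duplication. Then run this cycle:

1. Have purge_dups identify the haplotigs.
2. Map your current reads against all contigs, haplotigs included, using LAST and then last-split. Each read segment gets one placement, on the allele it fits best.
3. Remove the reads placed on haplotigs. Retain all others, whether they aligned or not. For a split read, going by the majority of its aligned bases is reasonable, though untested.
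4. Run Flye from scratch on what is left, save the output, and add it to your table.
5. Go back to step 1, stopping when no haplotigs turn up.

Now choose from the entire table. You want long contigs with few duplicated BUSCOs, and an intermediate round may win. Exclude rounds with a noticeable fall in completeness, using your draft and related species scored the same way as the yardstick. Polish only the winner.

Don't reuse your purging cutoffs. Depth roughly halves wherever you have filtered, so read the histogram afresh each cycle and stop treating half depth as proof of a haplotig. As a last check, your original reads should cover the winner at mostly full depth, apart from hemizygous sex-specific sequence and alleles too different to align.

Your depth should tolerate halving. I wouldn't do this with shallow data, or if you wanted both haplotypes, because it yields one mosaic. It also has a limited track record and hasn't been benchmarked against your scaffolding plan, so confirm that it improves on your once-purged assembly.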